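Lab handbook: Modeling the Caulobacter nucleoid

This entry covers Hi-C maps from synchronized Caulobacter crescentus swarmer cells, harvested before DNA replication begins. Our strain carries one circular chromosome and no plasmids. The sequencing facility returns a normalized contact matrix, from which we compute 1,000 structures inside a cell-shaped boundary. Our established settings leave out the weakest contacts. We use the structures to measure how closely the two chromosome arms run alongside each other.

Hi-C records ligations between nearby DNA segments across many cells. Where several chromosomes share a nucleus, numerous rare contacts between them collectively set their positions, so discarding those contacts distorts radial profiles.

1. Confirm the strain and harvest stage. These cells contain one unreplicated chromosome, so there are no interchromosomal contacts to lose.
2. Build with the established cutoff, because contacts between the arms are intrachromosomal and a lower interchromosomal cutoff would add nothing.
3. Measure distances between the arms in independent runs, as usual, to confirm that they are reproducible.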